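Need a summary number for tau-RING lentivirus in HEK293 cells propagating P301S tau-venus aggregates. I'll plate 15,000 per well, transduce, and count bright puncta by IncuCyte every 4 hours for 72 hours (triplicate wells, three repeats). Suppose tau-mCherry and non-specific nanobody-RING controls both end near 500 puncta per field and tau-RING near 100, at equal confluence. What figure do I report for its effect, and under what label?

Let's put 100 over 500, which leaves 20% of the control count. Both controls agree and confluence is equal, so neither transduction itself nor cell loss readily explains the gap.

Could we just be breaking puncta into invisible seeds? A bright punctum holds very roughly a hundred thousand tau molecules or more, so it could yield many fragments below our threshold. For that to explain the result, though, most of the missing material would have to persist in pieces. Clustering activates the RING, and even a short fibril offers tens to hundreds of subunits among which tau-RING can cluster, so fragments should remain targets. Any that escaped would sit in cells making fresh tau-venus, where seeds can grow into visible puncta in roughly a day or two. Some small seeds may survive, but wholesale hidden fragmentation is unlikely, and it would not alter the visible count we are reporting.

Now let's set the clocks side by side. Lentiviral expression takes roughly a day to build, leaving about two days for action. Meanwhile, the cells double roughly daily, so 15,000 could become around 100,000, which may approach confluence in a 96-well plate. Much of the control's final aggregate load therefore forms during the experiment, and our gap combines removal with blocked propagation. The remaining 100 puncta could partly reflect untransduced cells or late expression, so they don't define a ceiling on efficacy.

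We report an 80% reduction in bright tau-venus puncta per field at 72 hours after transduction, relative to tau-mCherry and non-specific nanobody-RING controls at matched confluence. We calculate it within each repeat, give the mean and spread of the three, and show the time course, where a fall below the starting count would support removal of existing puncta. A percentage for tau degraded or seeding activity lost would need its own measurement.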